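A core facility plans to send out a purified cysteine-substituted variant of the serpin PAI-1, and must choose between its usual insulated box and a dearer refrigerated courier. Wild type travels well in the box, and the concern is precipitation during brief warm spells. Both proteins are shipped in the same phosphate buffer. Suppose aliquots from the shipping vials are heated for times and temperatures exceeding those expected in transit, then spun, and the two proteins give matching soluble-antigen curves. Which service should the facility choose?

Question 1. When would matching curves in buffer be insufficient?

They would be insufficient if cellular or clinical evidence suggested a defect and the aim were to explain it. Arg378Cys C1-inhibitor from yeast can resemble wild type in dilute buffer despite lower heat stability in 30% Ficoll, possibly owing to crowding or to Ficoll's own chemistry. For another serpin that is a risk, which one checks by heating both proteins with and without Ficoll.

Question 2. Which detail determines whether that check is needed here?

The heated aliquots come from the shipping vials, so the test medium is the one in which the protein will travel. The facility is asking about handling in that buffer. Behaviour in Ficoll has no bearing on whether these vials develop a precipitate, and the ordinary assay is the right one.

Question 3. Which option do the supposed data support?

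The variant resists precipitation as well as wild type across the relevant exposures, and wild type already travels well without refrigeration. The facility should use its usual insulated box.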